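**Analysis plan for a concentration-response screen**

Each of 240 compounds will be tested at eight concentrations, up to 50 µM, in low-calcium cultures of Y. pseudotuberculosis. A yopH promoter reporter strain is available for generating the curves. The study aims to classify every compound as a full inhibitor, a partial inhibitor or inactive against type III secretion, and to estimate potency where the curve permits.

A conventional analysis would fit the reporter curves and call flat ones inactive, which can misclassify partial inhibitors. Secretion can decline by 30–50% while yopH output holds steady. A compound that reaches only that level may thus look inactive at all eight concentrations.

The primary endpoint will instead be secreted YopM–β-lactamase, measured for every compound at every dose. After two hours at 37 °C, cultures will be centrifuged for five minutes. Equal 10 µl volumes of supernatant and 500 µg/ml nitrocefin will be mixed and read at 490 nm after 30 minutes.

Percent inhibition will be calculated as 100 × (1 − treated absorbance / mean DMSO absorbance), using blank-subtracted values. Variation among replicates will set the activity threshold. Concentrations that are toxic or inhibit β-lactamase will be excluded, and active compounds will be verified on gels covering several secreted proteins.

All classes and potency estimates will come from the secretion curves. A compound with confirmed inhibition and a flat reporter curve will be classified as active.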